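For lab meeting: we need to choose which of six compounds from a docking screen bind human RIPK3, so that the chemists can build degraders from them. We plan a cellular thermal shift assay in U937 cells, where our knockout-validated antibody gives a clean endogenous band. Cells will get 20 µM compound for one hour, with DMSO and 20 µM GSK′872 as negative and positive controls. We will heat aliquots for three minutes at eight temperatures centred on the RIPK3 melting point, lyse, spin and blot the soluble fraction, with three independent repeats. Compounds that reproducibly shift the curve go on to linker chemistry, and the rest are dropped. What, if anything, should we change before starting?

The detection side looks sound. A knockout-validated antibody makes a mistaken band unlikely, endogenous protein avoids overexpression artefacts, and eight temperatures with three repeats should reveal a reasonable shift. GSK′872 can promote RIPK3-dependent apoptosis at high concentrations, but one hour leaves limited time for cell loss. An indirect shift is possible too, although the short exposure reduces that worry.

The part that needs more thought is dropping everything that fails to shift. This assay reports whether a compound changes the temperature at which RIPK3 aggregates in a cell. Binding often does that, but the size of the change depends on occupancy, the energetics of binding and which part of the protein initiates aggregation. Full-length RIPK3 has partners and an aggregation-prone interaction region outside its kinase domain, so a real ligand could leave the curve almost unchanged.

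The positive control does not close that gap. A shift with GSK′872 would show that one potent, permeable inhibitor is detectable. Docking hits are likely to be much weaker, and at 20 µM outside the cell they may occupy little of the protein inside. More repeats cannot recover a shift that does not occur, while higher doses invite precipitation and toxicity.

That matters particularly for degraders. They need not stabilize or inhibit their target, modest affinity can suffice, and permeability will change once the linker and ligase ligand are attached. Your rule could therefore discard a usable starting point for reasons unrelated to the chemists' needs.

I would make direct binding the deciding test, running all six against purified human RIPK3 kinase domain by surface plasmon resonance and advancing those with convincing concentration-dependent binding, whether or not they shift in cells. Use GSK′872 to confirm that the immobilized protein can bind, and reject responses well above what one-to-one binding allows, since docking hits can be sticky. I cannot say that any of your six is a thermally silent binder, but I am confident that a flat melting curve is insufficient reason to drop one.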